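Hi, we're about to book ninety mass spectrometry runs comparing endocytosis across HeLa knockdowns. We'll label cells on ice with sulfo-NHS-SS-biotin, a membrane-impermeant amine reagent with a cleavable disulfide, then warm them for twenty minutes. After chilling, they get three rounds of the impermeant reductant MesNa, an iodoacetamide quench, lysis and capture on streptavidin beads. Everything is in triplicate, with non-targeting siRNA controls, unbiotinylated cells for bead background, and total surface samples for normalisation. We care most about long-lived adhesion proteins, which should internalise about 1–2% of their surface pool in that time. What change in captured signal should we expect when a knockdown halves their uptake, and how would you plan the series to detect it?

The tempting answer is a twofold drop, so let's see what else ends up on those beads. A protein is captured if it kept its biotin, either because it went inside or because it stayed outside and MesNa missed it. Your targets internalise only 1–2%, so even 98% stripping leaves as much surface signal as true uptake, or more.

Suppose uptake is 1.5% and the residue is 3%, which is only an illustration, since results differ between labs and some find almost no residue. Controls read 4.5% and the knockdown reads 3.75%, a fall of only 17%. Even with 1% residue, the fall is 30%. Triplicate proteomics could easily miss the smaller change, and you would conclude that the knockdown did nothing.

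Does anything already planned separate the two sources? Unbiotinylated cells reveal sticking to beads, but have no biotin to leave behind. Total surface samples correct for abundance, but the residue scales with abundance too. Non-targeting cells contain the same mixture of signals. Three rounds of MesNa help, though they can't be assumed to reach every protein equally. Adhesion proteins sit under cells and in junctions, where stripping may be poorer, and a knockdown that changes spreading could alter the residue and mimic a change in uptake.

I'm less worried about degradation, given long-lived proteins and twenty minutes. Recycling could trim the signal, but wouldn't create this floor.

So I'd expect a drop well short of 50%, perhaps 10–30%. I'm confident about the compression, but its size needs measuring. Before booking ninety runs, do a triplicate pilot comparing total surface, warmed and stripped, and labelled cells kept on ice and stripped identically. For each adhesion protein, subtract the cold signal from the warm signal, divide by total surface, and ask whether half that difference would stand clear of the replicate noise.

If it would, book the series with that cold, stripped control for every knockdown, dropping some knockdowns to make room. If it wouldn't, hold the booking until the stripping is good enough to pass that test.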